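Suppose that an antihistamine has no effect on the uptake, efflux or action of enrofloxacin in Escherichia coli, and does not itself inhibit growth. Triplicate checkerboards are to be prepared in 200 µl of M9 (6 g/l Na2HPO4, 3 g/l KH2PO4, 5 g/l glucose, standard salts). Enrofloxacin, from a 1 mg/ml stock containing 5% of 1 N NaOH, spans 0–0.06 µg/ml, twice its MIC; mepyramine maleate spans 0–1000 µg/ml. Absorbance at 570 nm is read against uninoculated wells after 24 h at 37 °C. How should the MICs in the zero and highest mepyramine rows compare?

The main way these additions could mimic an interaction is through pH, since enrofloxacin's charge and uptake depend on it. Mepyramine maleate at 1000 µg/ml is about 2.5 mM, and its hydrogen maleate can release roughly 2 mM of protons near neutrality. Your M9 contains about 64 mM phosphate, so the pH should fall by only around 0.1 unit or less. A twofold MIC change would probably need a shift several times larger. The alkali matters even less: the stock contains 50 mM NaOH and is diluted about 17,000-fold at the highest enrofloxacin concentration, leaving just 3 µM.

Maleate could also bind magnesium, which itself reduces fluoroquinolone activity. However, it is a weak ligand, and at 2.5 mM amid that much phosphate it should barely change free magnesium.

The remaining possibility is an optical artefact. Neither drug absorbs appreciably at 570 nm, and mepyramine should remain mostly protonated and dissolved at this pH. It would take substantial precipitation to make an inhibited well look grown, which is unlikely and would be visible.

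You should therefore see the same enrofloxacin MIC, about 0.03 µg/ml, in the zero and 1000 µg/ml mepyramine rows. An occasional replicate may differ by one twofold step, but there should be no consistent shift, and the growth boundary should run straight across the mepyramine concentrations.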